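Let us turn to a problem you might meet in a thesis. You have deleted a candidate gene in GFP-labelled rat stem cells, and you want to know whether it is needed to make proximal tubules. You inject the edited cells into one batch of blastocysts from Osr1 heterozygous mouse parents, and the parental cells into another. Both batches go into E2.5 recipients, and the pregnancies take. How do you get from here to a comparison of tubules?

Most people would wait until just before birth, when tubules are plentiful. They would probably find no rescued kidneys in either group. Rat cells are poor colonisers of the mouse kidney, and you need something like 30–40% of them in the tail before a null embryo makes one. Yet embryos with that share reportedly get no further than E14.5, probably because their hearts are defective. By waiting, you lose the very animals you need.

So first, and most importantly, dissect at E13.5, eleven days after your transfer. Resist taking one more day, because that leaves no room for error. Write down viability and kidney number for everyone, and genotype every host, since even non-null chimeras occasionally lack kidneys.

Second, dissociate each tail and count green cells by flow cytometry. Check in non-null littermates that tail tracks kidney contribution. Rescued kidneys would mislead you, being enriched for donor cells.

Third, plot kidney number against tail percentage for each line and genotype. Your threshold lies between the lowest null with kidneys and the highest null without. On each side, divide rescued nulls by live null chimeras. If your edited cells never reach the required range, you cannot blame missing kidneys on a renal role for the gene.

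Fourth, get your tubules in a dish. Place the kidneys on filters in DMEM with 10% serum, wait five to seven days, and stain for WT1, PAX2 and LTL. Compare LTL-positive tubules between groups of similar chimerism.

Fifth, verify whose tissue it is by species-specific RT-qPCR, normalising mouse transcripts to mouse Gapdh. Expect little mouse Six2 or Ret relative to non-null chimeras, while mouse Foxd1 remains because the stroma is mixed.

Remember that the threshold and the survival limit are both approximate and thinly supported, so watch your own plots and viability records. And a stained tubule does not prove a working kidney.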